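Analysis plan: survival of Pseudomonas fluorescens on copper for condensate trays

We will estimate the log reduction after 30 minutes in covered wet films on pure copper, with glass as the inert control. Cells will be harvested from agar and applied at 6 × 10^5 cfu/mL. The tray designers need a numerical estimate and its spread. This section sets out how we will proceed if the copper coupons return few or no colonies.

Blank plates give only a lower bound, so we will try a denser inoculum. Staying dilute for fear that cells will shield one another could needlessly narrow our measuring range. For E. coli ATCC 8739 in wet films on 99.9% copper at 35 °C, the 30-minute log reduction does not detectably decline between about 10^5 and 10^9 cfu/mL.

1. The outcome will be R = log10(glass count / copper count), with both materials incubated equally long. Wherever R is steady, a tenfold larger input leaves tenfold more survivors.

2. The candidate inoculum will be 400 µL at 2 × 10^8 cfu/mL in 1/500 nutrient broth, kept humid beneath a 4 × 4 cm plastic cover.

3. All cells will still come from agar. Liquid-grown E. coli is harder to kill on copper, so moving to broth for a bigger harvest risks mistaking a culture effect for a density effect.

4. Each replicate culture will be tested at the original and candidate densities side by side, with glass controls for each. We will use one exposure short enough to leave countable survivors at both. A shift in R exceeding replicate scatter will mean that density matters here.

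5. If a different depth of kill is needed, we will adjust contact time. Longer exposure kills more, although it sets R only loosely.

6. The report will give the density, culture method and exposure, identifying any raised density as a modification of the standard test.

Is this sure to work? No. Adding cells is a workable way to obtain more survivors in the E. coli system described above, although density results differ between labs. For P. fluorescens, a steady R is not established, so the approach is only worth trying together with step 4.

If that step reveals a density effect, we will report results separately for each load. Otherwise, the main experiment will proceed at the higher density.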